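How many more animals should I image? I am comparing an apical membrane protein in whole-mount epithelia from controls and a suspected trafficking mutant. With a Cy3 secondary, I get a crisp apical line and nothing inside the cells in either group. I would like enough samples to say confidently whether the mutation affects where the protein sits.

More animals will not help until you can see the intracellular pool in controls. Protein in transit may be below your detection limit, while even inefficient delivery can produce that apical line. You could be missing a severe depletion.

Keep a Cy3 set for the surface and amplify a second set for the interior. Wash off the primary, postfix and reblock. Then apply the following, washing after each:

1. Use biotinylated secondary at 1:250 overnight at 4°C.
2. Add premixed avidin-biotin-peroxidase complex, each component at 1:100 without azide, for 25 minutes.
3. Develop in 1:50 fluorescent tyramide for 20 minutes and stop in cold Tris-saline-Tween.

Optimize on controls, aiming for clear cytoplasmic signal before the reaction levels off, and hold those conditions for mutants. Check that the signal falls in animals deficient in your protein, and leave out the primary to assess reagent and tissue background.

Don't calculate fold changes, since deposition is nonlinear. The evidence behind this advice is narrow, so see what your two sets show side by side.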